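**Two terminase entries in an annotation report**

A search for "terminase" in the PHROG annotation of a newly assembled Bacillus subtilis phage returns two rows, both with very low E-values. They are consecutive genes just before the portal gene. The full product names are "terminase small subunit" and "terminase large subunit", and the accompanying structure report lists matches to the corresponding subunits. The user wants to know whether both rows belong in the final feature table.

Read the full product names first, because they show that each role occurs only once. Terminase normally has a small subunit that recognizes the DNA and a large subunit that cuts it and drives packaging. One of each, side by side, is the expected arrangement.

Trouble arises when two genes claim the same normally single role, such as two small subunits. One may then belong to a misnamed family, which even a very low E-value cannot reveal. If its neighbors and structural matches agree on a different job, that job should replace the label. This is why phrog_800, a "terminase small subunit" in the September 2021 release, is better reported as a putative deoxynucleoside kinase in Kuttervirus, where it lies among nucleotide metabolism genes far from the usual pair.

Nothing in this report points that way. The roles are distinct, the portal is next door, and the structures support both names. Keep both rows as labelled, record the PHROG release, and export the table as usual.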